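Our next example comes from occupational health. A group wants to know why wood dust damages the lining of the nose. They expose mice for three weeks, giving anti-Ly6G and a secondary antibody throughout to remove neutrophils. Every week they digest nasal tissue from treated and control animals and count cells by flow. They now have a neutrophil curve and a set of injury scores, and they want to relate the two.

Draw separate curves for Siglec-F+ and Siglec-F− neutrophils. Why? Weeks of this treatment can remove the positive cells more dependably, and a single curve hides which cells went. For each subset, each week, divide the mean treated count by the mean control count, subtract that from one, and multiply by a hundred. That is your percentage depletion. If a subset survived, unchanged injury cannot clear it of blame. Now, the evidence here is slim and labs disagree, so check which way it goes in your own animals.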